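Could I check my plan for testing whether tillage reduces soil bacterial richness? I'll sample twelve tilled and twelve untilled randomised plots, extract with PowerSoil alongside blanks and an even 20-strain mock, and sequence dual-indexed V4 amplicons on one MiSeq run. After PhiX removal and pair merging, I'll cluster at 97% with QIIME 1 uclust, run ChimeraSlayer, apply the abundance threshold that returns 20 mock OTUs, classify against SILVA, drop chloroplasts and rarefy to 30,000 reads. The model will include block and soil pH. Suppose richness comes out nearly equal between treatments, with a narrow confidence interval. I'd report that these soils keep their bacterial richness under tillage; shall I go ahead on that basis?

Let's ask what could make richness look equal if tillage really had removed species. Randomisation and blocking protect us against field gradients, one run removes run differences, and the blanks should expose contamination. Rarefying to 30,000 reads misses some of the rarest organisms, but still gives a fair comparison at that depth.

The abundance threshold needs more thought. Clustering with uclust tends to generate many spurious OTUs from sequencing errors and surviving chimeras. In the mock, each real strain makes up roughly 5% of reads, so we can raise the cutoff until the most abundant artefact disappears without losing anything real. Recovering 20 OTUs then looks like success, but the mock has no rare members whose loss could warn us.

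Soil richness lies mostly in those rare members. As a rough illustration, a cutoff of 0.1% would demand 30 reads out of 30,000, whereas most soil taxa would have only a handful. We would be counting the common organisms, which could be equally numerous under both treatments even if tillage eliminated hundreds of rare ones. Removing the variable tail could also tighten the confidence interval, making the misleading answer look precise. Simply dropping the filter would not rescue us, because spurious OTUs would then enter the count.

I would keep the field and sequencing design, but I am fairly confident that this pipeline could conceal a real loss. We should replace uclust and the mock-tuned cutoff with error-aware denoising, such as DADA2 with pooled inference, before rarefying. We should also add a staggered mock whose rarest members fall to a few expected reads, so we can see where real taxa start disappearing. If the treatments still agree closely, we can report similar richness among taxa above that detection limit.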